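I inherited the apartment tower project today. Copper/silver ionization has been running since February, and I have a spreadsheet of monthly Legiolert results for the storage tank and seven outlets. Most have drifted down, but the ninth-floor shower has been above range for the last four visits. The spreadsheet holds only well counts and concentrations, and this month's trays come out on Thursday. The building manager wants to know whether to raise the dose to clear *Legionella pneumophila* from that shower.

What I actually know is that something from that shower turns wells brown or turbid. It could be surviving *L. pneumophila*, or another bacterium living in the fixture and returning in every sample. Diluting would extend the range without identifying it, and controls won't identify it either. Nor can I check just the tank, since its positives could be real while the shower's are mostly false.

My first job is to stop Thursday's trays from being thrown away. From every one, I'll draw positive wells by random number, covering both sizes, sample them at BSL-2, and run species-specific PCR.

If all n confirm, my one-sided 95% lower bound on the true-positive fraction is 0.05^(1/n). That is 55% for five and 74% for ten. With a dosing decision at stake, I'll take ten, or all of them where there are fewer.

Where everything confirms, I'll give the most probable number (MPN) and how many wells I tested. Where anything fails, I'll test the remaining positives and look up a new MPN from the confirmed large and small counts. If I can't finish that, the tray is unquantifiable. Multiplying by the confirmed share would be wrong, because MPN isn't linear and an over-range value is only a floor.

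I'll streak the PCR-negative wells on BCYE agar and retest the colonies. Any interferent that keeps appearing goes for 16S rRNA gene sequencing.

The older trays are gone, so I'll mark those rows presumptive and resample. A liter per location leaves enough to concentrate for BCYE plating and qPCR. Saturation with negative plates and occasional qPCR hits would point toward interference, although qPCR signal without culture can also come from dead or nonculturable cells.

I'll base my dosing advice on confirmed numbers. I must also tell the manager that false wells, if I find them, would prove neither that the shower is clear nor that ionization works.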